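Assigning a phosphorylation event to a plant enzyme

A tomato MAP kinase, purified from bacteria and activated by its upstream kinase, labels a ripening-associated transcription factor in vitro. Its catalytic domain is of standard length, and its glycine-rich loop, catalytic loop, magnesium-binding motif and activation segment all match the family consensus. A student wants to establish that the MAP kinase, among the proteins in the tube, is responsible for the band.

Most workers would first replace the ATP-binding β3 lysine with alanine, and here that is the right choice. The substitution can leave considerable activity in a divergent kinase, such as a DYRK with altered motifs or large core inserts, and those enzymes call for comparing several mutants. The tomato enzyme has neither feature. One lysine mutant should suffice, with a signal near background.

Purify mutant and wild type identically, and treat both with the upstream kinase. Incubate equal amounts with the transcription factor and labelled ATP for a time within the linear range. Include a mock purification that has also received the upstream kinase, so that any labelling by the activator is counted as background.

Run the reactions on one gel, confirm equal loading, and quantify an unsaturated exposure. Relative activity, as a percentage, is 100 × (mutant − mock) / (wild type − mock). If the band reproducibly falls to the mock level with the mutant, the student can attribute the phosphorylation to the MAP kinase and proceed to map the sites.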